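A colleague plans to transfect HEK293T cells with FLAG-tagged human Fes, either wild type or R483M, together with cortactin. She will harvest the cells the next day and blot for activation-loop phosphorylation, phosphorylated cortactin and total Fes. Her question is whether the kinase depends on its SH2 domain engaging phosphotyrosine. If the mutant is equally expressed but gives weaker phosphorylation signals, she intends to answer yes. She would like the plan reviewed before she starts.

She should expect R483M to eliminate autophosphorylation and reduce cortactin phosphorylation, but that will not establish her conclusion.

The Fes SH2 domain both binds phosphotyrosine and supports catalysis by touching the kinase domain. R483M abolishes binding, yet in the isolated domain it also shifts the amide signals of G463 and E469, two residues on the contact surface, with no ligand present. It may weaken the contact, or the shifts may be a harmless consequence of removing a charge. Equal expression cannot distinguish these possibilities.

I would add the following work, giving priority to the enzyme assay.

First, she should purify wild-type Fes, R483M and the interface mutant E469K/E472K. The double mutant is a useful reference because it strongly reduces activity without changing the isolated domain's phosphopeptide affinity, and adding R609E on the kinase side restores nearly normal activity.

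Second, she should match activation-loop phosphorylation across the preparations. Otherwise, a slow mutant might simply be a less phosphorylated one.

Third, she should measure initial rates for equal amounts of each enzyme on a short unprimed peptide, both alone and with a separate SH2-binding phosphopeptide that cannot be phosphorylated further. The reactions without ligand matter most, because wild type then gains nothing from being able to bind.

Fourth, she should collect ligand-free ¹H-¹⁵N HSQC spectra of the ¹⁵N-labelled wild-type and R483M SH2 domains under matched conditions, compare them residue by residue, and mark the changes on the active-state interface. This shows how far the mutation's influence reaches, though it does not measure activity.

If R483M keeps pace without ligand and only wild type speeds up with it, her binding interpretation gains support. If it is already slower without ligand, she should report evidence of a binding-independent defect and make a different pocket substitution her next construct.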